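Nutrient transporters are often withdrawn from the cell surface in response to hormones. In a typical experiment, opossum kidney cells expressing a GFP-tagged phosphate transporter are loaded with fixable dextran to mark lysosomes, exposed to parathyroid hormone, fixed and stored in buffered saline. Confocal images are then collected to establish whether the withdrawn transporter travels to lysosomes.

The usual practice is to score these images directly, but acid-sensitive GFP can remain dark despite fixation and neutral storage. Before inferring recycling or destruction, permeabilize a parallel fixed sample with saponin (0.25 mg/mL in neutral PBS, 20 minutes, room temperature). Image both samples identically in neutral buffer and compare background-subtracted GFP in dextran-positive compartments. Newly visible signal identifies tag that had arrived unseen, whereas continued darkness may still reflect digestion. Make this comparison in each system, because the evidence is sparse and residual acidity remains a hypothesis.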